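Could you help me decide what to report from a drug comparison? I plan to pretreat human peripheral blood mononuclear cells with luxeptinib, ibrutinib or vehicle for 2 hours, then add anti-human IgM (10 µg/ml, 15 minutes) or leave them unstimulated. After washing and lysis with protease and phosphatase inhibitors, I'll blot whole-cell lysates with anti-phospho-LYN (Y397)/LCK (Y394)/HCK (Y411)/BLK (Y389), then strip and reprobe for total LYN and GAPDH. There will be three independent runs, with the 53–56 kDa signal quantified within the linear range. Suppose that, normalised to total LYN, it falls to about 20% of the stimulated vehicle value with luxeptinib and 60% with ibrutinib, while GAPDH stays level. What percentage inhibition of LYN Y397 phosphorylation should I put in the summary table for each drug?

The arithmetic gives 80% and 40%, but those are LYN values only if LYN supplies nearly all of the band. Your antibody recognises the conserved activation-loop site in several Src-family kinases. LYN runs at 53 and 56 kDa, LCK at about 56 kDa, BLK at about 55 kDa and HCK at roughly 56–61 kDa, so your window cannot separate them.

That would matter little if the other kinases were scarce, but PBMCs are roughly half to three-quarters T cells, which contain abundant LCK with substantial Y394 phosphorylation even at rest. Monocytes add HCK and their own LYN, while the B cells that respond to anti-IgM make up only about 5–15%. A large share of the band, possibly most, is therefore likely to be something other than LYN. Dividing by total LYN does not remove that contribution, and level GAPDH only confirms loading.

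You also cannot assume that the kinases fall in proportion, because each drug has its own selectivity, and ibrutinib inhibits BLK, HCK and LCK to differing degrees. For illustration, if LYN supplied 40% of the signal, ibrutinib's result could mean complete LYN inhibition or none at all. Even the ranking of the drugs against LYN is uncertain. Subtracting the unstimulated lanes will not fix this, since the drugs can lower basal phosphorylation and anti-IgM also engages BLK.

I would not enter a LYN Y397 percentage for either drug. Label the row "Src-family activation-loop phosphorylation, 53–56 kDa, in PBMCs, normalised to total LYN", and report reductions of about 80% for luxeptinib and 40% for ibrutinib relative to stimulated vehicle. To obtain LYN values, immunoprecipitate with a LYN-specific antibody, then blot for the phosphosite and total LYN. Start from purified B cells if the claim concerns B-cell receptor signalling, keeping the immunoprecipitation because they also contain BLK.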